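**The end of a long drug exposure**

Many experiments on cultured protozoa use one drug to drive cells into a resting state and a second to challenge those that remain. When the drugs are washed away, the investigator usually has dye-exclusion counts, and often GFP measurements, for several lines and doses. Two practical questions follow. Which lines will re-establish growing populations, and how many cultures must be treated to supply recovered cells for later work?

Begin by measuring the fraction of washed cultures that actually regrow, separately for every line, dose and schedule. Washout counts cannot replace this step. A quiescent cell may retain its membrane and its GFP after losing the ability to divide, even if the inhibitor was reversible. Meanwhile, competent cells too scarce to count reliably can restore a whole culture. The line that stains best may therefore recover least often.

Set up the pilot with independent cultures, and include controls given only the first drug. Test simultaneous and sequential dosing separately, since similar staining can conceal different recovery. Record absolute viable counts at washout, because normalising each line to its own control conceals differences in baseline survival.

Fix a deadline and examine the cultures weekly for multiplying cells, noting motility where relevant. If r of m cultures regrow, estimate the recovery probability as p = r/m and give a binomial interval.

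To obtain k recovered cultures, find the smallest n for which P[Binomial(n, p) ≥ k] meets the required confidence. Starting k/p cultures leaves little better than even odds. For six recoveries at p = 0.25, start 35 cultures for 90% confidence or 40 for 95%. At p = 0.9, eight are enough.

If no pilot is possible, provisional values exist for Leishmania promastigotes given antimony and then bortezomib. Allow 20–25% recovery for a sensitive line that stays arrested, and about 90% for a resistant line that resumes growth. These values rest on little evidence, so recalculate with lower ones. They do not carry over to intracellular amastigotes or to other drugs, after which recovery may be routine.

Finally, verify that controls regrow and that positive cultures survive passage. Retain negative cultures, since recovery can take over a month, and describe them as showing no regrowth by a stated day.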